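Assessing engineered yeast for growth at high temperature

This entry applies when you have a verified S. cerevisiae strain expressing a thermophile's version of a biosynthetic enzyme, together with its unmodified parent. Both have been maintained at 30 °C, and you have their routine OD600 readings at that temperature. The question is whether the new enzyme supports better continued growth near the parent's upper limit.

Allow at least a week of daily transfers. A single curve after warming can miss a benefit, which may take a day or two to appear. Carryover of material made at 30 °C is a plausible but unproven cause.

1. Pick a temperature that impairs the parent without stopping it, usually about 40 °C, and hold it within 0.5 °C. At higher temperatures, several enzymes may fail together and conceal the improvement of one.
2. Preculture five colonies per strain in YPD at 30 °C. Never pool them, since these lineages are your replicates.
3. Inoculate each into 20 mL of YPD at OD600 0.1 and shake at 200 rpm at the test temperature. Equal starts make the endpoints comparable.
4. Every 24 hours, record OD600 and restart at 0.1 in fresh YPD. The volume to transfer is 0.1 × final volume / measured OD600. This is the essential step, because inherited material roughly halves with each doubling, and a saturated flask adds few doublings.
5. Complete seven passages even if the strains match at first. Plot every passage, and continue while either strain's densities drift. The length of the delay is poorly established, so judge stability from your own trends and not from p values.
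6. Compare stable 24-hour densities with a two-sided Welch's t-test. For one overall test, use each lineage's mean over a window chosen beforehand, such as the last three passages, because successive passages are not independent.
7. Check that the advantage holds across passages and lineages. A jump in one lineage suggests a spontaneous mutation, so repeat with independent transformants.
8. Run a matching series at 30 °C to learn whether the benefit is specific to heat. If you need growth rate, record a curve in a late passage, since an endpoint also reflects lag and yield.

Do not use this procedure for acute heat-shock survival or when only the first hot batch matters.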